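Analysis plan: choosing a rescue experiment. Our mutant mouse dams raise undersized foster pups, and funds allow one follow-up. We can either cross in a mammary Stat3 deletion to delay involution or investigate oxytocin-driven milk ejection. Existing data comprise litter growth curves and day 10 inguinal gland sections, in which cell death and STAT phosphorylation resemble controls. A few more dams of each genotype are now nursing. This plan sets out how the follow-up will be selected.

The choice depends on whether involution has been excluded, and the inguinal sections cannot exclude it. Thoracic #3 glands may regress while #4 markers stay normal, so committing to ejection now could spend the budget on the wrong process.

We will first log suckling and pup deaths in the current litters. On day 10, we will photograph all five pairs and collect #3 and #4 separately from every dam. Both will be weighed and assessed for alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Genotypes will be compared within position, counting each dam once.

If either position shows alveolar loss, high pSTAT3, excess death and low pSTAT5, involution remains a candidate. We will then fund the cross, provided teat abandonment does not explain the finding and that position develops normally in virgin and late-pregnant females. Rescue will be scored at both positions.

If both are normal, we will pursue ejection, keeping milk composition and maternal care as alternatives. How often the positions disagree is unknown, since the evidence rests on one line, but checking costs far less than a cross.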